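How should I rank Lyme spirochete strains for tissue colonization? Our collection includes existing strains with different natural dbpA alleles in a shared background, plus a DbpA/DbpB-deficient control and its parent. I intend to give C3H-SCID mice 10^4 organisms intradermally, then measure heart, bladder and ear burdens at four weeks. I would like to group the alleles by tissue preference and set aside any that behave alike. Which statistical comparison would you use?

Compare log burdens by strain within each tissue, but first make sure the experiment can distinguish your controls. Spirochetes lacking both adhesins can equal their parent in SCID mice at around 10^4 organisms while lagging at around 10^3. Support for this is only anecdotal, but if your deficient control looks normal, a tie between alleles tells you very little. DbpA does contribute to colonization in these mice, so there is a real function to miss.

Inoculate small SCID groups with the parent or deficient control at 10^4 and 10^3, and assay your three tissues on day 28. Look for reliable parental infection together with clearly lower control burdens. Whether subtler allele differences get hidden the same way is an open question, so include a pair of allele strains if you can.

If both doses separate the controls, stay at 10^4. If neither does, try nearer the smallest inoculum at which the parent reliably infects. If only 10^3 does, run the entire panel at 10^3 and rank the alleles from those data.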